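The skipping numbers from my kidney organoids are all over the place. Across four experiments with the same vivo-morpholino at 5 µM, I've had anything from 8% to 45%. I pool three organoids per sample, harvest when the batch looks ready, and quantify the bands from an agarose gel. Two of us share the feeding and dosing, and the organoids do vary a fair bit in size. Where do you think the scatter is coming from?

Most likely it comes from organoid size and maturity. Vivo-morpholino reaches the outer cells best, so bigger organoids skip less, and harvesting by appearance may also vary exposure time. Dose on a fixed differentiation day, harvest a fixed time later (say 72 hours), and pool six to eight size-matched organoids.

Handling comes next. Agree on volumes, serum content and feeding times, and share one dosing mix. Keep the stock at room temperature and check for precipitate.

To locate the scatter, first rerun all four experiments' cDNA together in duplicate, at around 26 to 30 cycles with unsaturated imaging. If the numbers converge, it was the readout, and capillary electrophoresis would help. Otherwise, have both of you dose small and large organoids from one batch, which separates size from operator.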